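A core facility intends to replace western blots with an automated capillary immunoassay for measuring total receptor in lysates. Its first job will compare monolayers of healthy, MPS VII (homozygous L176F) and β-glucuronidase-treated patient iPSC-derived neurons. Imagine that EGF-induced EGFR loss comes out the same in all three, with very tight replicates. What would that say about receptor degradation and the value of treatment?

Question 1. Would such precise agreement show that degradation is intact and treatment useless?

No. EGFR really does fall normally in these cells. What fails is ligand-induced loss of the coxsackievirus and adenovirus receptor (CAR), which the enzyme rescues. Measuring EGFR more precisely cannot expose either event.

Question 2. What should go into the capillaries?

Load lysates from all three neuron groups, probing EGFR after EGF and CAR after canine adenovirus type 2 fiber knob, each with unstimulated partners. Try CAR samples at 0, 0.5 and 2 hours, adjusting until the healthy decline is clear. Divide each protein-normalized peak area by its time-zero value. The patient's progenitors cannot stand in, because they lose both receptors normally.

Question 3. How should the added measurements be read?

Expect less than half the CAR to remain in healthy neurons, a similar fraction in treated neurons, and essentially all of it in untreated patient neurons. Even two normal curves would vouch for only those two receptors. With the expected pattern, report a selective, enzyme-correctable failure of ligand-induced CAR loss.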